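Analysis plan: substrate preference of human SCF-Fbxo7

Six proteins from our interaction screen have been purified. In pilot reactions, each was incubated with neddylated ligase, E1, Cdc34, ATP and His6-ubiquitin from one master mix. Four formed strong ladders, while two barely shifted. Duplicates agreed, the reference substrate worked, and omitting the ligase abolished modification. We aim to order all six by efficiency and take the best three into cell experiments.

The ranking will come from new reactions with untagged ubiquitin, and no candidate will be excluded on the pilot. A His6 tag on ubiquitin can strongly suppress modification of one substrate while sparing another of the same ligase. A shared master mix, agreeing duplicates and a working reference therefore cannot establish a fair comparison.

1. **Recheck the weak candidates.** Both will be run beside the reference with equal concentrations of untagged, His6- and Flag-ubiquitin, holding the E2 and everything else constant. Flag will help separate a His6 effect from general tag intolerance.
2. **Interpret the check.** If untagged ubiquitin improves a candidate but not the reference, the pilot was biased. Similar gains in both will suggest a general tag or stock defect. If neither gains, we will examine E2 choice, folding, ligase binding and priming modifications.
3. **Collect time courses for all six.** Reactions at 30°C will contain 0.2 µM substrate, 75 µM untagged ubiquitin, 170 nM E1, 0.25 µM E2, 50 nM neddylated ligase and 5 mM Mg-ATP, with matched controls lacking ligase. Aliquots will be stopped in SDS sample buffer at 0, 2, 5, 15, 45 and 90 minutes.
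4. **Test Cdc34 and UbcH5b separately.** Slow UbcH5b reactions may require 1 µM E2 and 150 nM ligase.
5. **Quantify and rank.** Using antibodies against each substrate, we will measure the unsaturated, unmodified band, U, and calculate conversion as 1 − U(t)/U(0). Initial ligase-dependent conversion rate will set the order, since ladder intensities cannot be compared between antibodies.

The four pilot positives remain positives, although their ranks may change. Evidence for the tag effect is narrow and qualitative, so step 1 will determine whether it affects our weak candidates. Any claim of regulation will await the cell experiments.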